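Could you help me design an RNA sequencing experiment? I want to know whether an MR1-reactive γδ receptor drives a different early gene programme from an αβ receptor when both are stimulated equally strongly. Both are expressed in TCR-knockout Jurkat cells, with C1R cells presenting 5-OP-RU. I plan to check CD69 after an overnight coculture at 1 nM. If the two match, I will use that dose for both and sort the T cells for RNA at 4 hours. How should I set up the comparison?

Choose the doses from an early titration. In this system, receptors about tenfold apart in early sensitivity can match overnight at 1 nM, so your apparent receptor-specific genes could simply reflect unequal stimulation. Titrate 5-OP-RU from 0.0001 to 1 nM and read CD69 at 4 hours. Include a 4-hour plate-bound anti-CD3 control, where similar responses exclude a general signalling defect. Find the dose for each receptor that gives the same CD69 mean fluorescence intensity on the rising part of its curve, and sequence cells stimulated at those two doses.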